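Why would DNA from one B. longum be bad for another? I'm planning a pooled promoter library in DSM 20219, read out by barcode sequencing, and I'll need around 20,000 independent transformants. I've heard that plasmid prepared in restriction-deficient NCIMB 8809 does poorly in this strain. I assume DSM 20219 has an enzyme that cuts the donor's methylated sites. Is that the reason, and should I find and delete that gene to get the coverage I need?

The effect is real. In DSM 20219, plasmid from that donor gives fewer transformants than unmethylated E. coli plasmid, which for you would mean fewer promoters represented. The reason is less certain. Incompatible methylation is a likely explanation, but poorer plasmid quality could also account for it. That is too little to justify hunting for a particular gene, and you can avoid the penalty without knowing its cause.

If you have a restriction-deficient derivative of DSM 20219 itself, prepare the library there, collecting enough donor colonies to retain its diversity. Otherwise, build the pool in ordinary E. coli and use plasmid from a dam⁻ dcm⁻ strain such as JM110 as your starting point. Adopt any other donor only if it clearly wins a triplicate comparison against both E. coli sources, using equal, gel-checked DNA, one batch of DSM 20219 and a no-DNA control.

Then run a pilot with your chosen preparation. Divide 20,000 by the transformants per cuvette, round up, and pool at least that many electroporations, leaving the NCIMB 8809 step out.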